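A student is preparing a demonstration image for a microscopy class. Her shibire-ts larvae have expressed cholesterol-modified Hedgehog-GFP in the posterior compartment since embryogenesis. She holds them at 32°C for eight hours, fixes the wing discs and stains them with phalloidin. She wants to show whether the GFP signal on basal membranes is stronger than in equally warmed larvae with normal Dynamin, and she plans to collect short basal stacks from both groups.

Where Hedgehog collects under an endocytosis block depends on its expression history.

**1. When would basal imaging mislead?**
It misleads when expression starts with the block, because new protein forms apically biased puncta without basal membrane buildup.

**2. Does that apply here?**
No. Her larvae have expressed the protein since embryogenesis, and she is asking about basal signal of any age. Basal accumulation is expected.

**3. How should she proceed?**
She should collect the basal stacks as planned, match depth and settings between groups, and compare background-subtracted membrane intensity per disc.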